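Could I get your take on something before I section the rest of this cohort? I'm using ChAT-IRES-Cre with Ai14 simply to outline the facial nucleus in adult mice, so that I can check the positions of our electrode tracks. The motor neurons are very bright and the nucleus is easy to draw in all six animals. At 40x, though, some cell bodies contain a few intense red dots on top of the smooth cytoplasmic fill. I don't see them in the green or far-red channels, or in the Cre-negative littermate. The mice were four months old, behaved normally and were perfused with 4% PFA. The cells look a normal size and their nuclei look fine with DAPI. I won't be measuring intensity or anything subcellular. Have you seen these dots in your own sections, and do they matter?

These dots are very likely harmless, and you can go ahead and section the rest of the cohort. I have no sections of my own to compare, but bright puncta are a familiar feature of strongly expressed red fluorescent proteins. They are probably tdTomato that has aggregated or collected in lysosomes, where it resists degradation and stays fluorescent. Your motor neurons have been making it at high levels since embryonic life, so some accumulation by four months is unsurprising.

Lipofuscin would normally show up in other channels and in the Cre-negative littermate, so you have already done the useful checks. The cells look healthy, and the dots won't alter the outline of the nucleus or the apparent position of your tracks.

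Keep your protocol as it is. For figures, image at 4x or 10x and set the exposure for the smooth fill, letting the dots saturate.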